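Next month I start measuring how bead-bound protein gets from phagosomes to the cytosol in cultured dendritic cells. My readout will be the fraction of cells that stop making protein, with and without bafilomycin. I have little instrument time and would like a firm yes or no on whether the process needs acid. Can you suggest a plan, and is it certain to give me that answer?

Book time for three treatments: vehicle, bafilomycin and ammonium chloride. In the MutuDC line, saporin escape continues under 0.5 µM bafilomycin, but so does a little acidification. Ammonium chloride eliminates measured escape. Not every lab sees this, so follow pHrodo beads in your own single-bead cells at matching doses and times. Use ionophore-clamped standards to prove you can distinguish neutral from about pH 6.5.

Try the lowest ammonium chloride dose that stops the dye brightening, checking that cargo release and the reporter still function. Include a cargo dilution series, since partial inhibition is easily overlooked.

No, this is not certain to give a yes or no. It guards against a premature claim. If only ammonium chloride blocks escape, mild acidity could be the trigger, or the base could be disturbing compartment volume, trafficking or release.

Run it anyway, and fix your rule now. Escape at confirmed neutrality lets you call acidification dispensable within assay sensitivity. With a mild drop remaining, report only that escape can proceed without strong acidification.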